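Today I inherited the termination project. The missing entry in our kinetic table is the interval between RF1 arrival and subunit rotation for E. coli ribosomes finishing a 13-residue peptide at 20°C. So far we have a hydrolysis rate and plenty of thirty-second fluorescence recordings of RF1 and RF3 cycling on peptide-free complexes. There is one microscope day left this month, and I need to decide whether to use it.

Use the day to record fresh peptidyl-tRNA complexes for six minutes each, with saturating RF3 and long-lived dyes, timing rotation from each ribosome's first RF1 binding. Only that encounter includes the slow, RF3-independent activation that accompanies real termination. Our peptide-free complexes are already activated, so their dwell plus half a second for release would miss most of the wait.

For our peptide I will budget about 15 s, or 30 s for a very short one. I must also check the stage temperature, since activation shrinks to under a second at 30°C.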